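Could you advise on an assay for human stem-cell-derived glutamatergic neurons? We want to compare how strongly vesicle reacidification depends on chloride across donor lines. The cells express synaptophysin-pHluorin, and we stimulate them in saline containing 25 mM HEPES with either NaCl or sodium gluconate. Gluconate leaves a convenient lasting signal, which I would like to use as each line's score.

Test that signal in 5 mM HEPES and with methanesulfonate before adopting it as a score. Run all three anions at both HEPES concentrations. In low chloride, buffer enclosed during endocytosis can determine where acidification stops, so even matched baths may yield a score that reflects buffering. If either change removes the signal, score the acidification rate instead, provided slowing persists throughout. Obtain it by quenching surface fluorescence at pH 5.25 immediately after stimulation and fitting the remaining decay. The evidence is confined to hippocampal cultures, so this comparison also checks whether your cells behave similarly.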